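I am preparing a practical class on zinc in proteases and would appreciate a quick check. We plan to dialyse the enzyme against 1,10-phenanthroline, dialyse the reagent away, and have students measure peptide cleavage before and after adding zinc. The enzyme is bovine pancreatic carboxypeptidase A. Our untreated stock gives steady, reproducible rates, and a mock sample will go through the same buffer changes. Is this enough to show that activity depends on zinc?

Yes, go ahead. I would hesitate with the collagenase T peptidase domain, where overnight phenanthroline can cause lasting loss, while EDTA allows a few-fold rescue above residual activity with zinc plus calcium. Results on that vary between labs and need checking locally. But you have carboxypeptidase A, which needs no calcium and is well known to regain activity after phenanthroline. Remove the chelator thoroughly, add roughly stoichiometric zinc because a large excess inhibits, and compare with mock given the same zinc. Confirm recovery once before class.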